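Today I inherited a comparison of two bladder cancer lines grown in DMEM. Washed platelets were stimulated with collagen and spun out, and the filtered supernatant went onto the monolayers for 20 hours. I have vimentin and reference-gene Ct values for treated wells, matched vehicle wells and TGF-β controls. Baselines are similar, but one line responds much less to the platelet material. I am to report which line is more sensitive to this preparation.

Could the medium be hiding a response? That worry applies when intact washed platelets enter calcium-rich medium, where they probably activate before meeting tumor cells. In that case I would titrate EGTA just before adding them. These wells, however, received filtered supernatant from platelets already stimulated on purpose, so no platelets remained to activate early. Chelation has nothing to protect here. I'll calculate ΔΔCt against each line's vehicle wells as usual, check replicate agreement and the positive controls, and report the smaller induction as a weaker response to this preparation.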